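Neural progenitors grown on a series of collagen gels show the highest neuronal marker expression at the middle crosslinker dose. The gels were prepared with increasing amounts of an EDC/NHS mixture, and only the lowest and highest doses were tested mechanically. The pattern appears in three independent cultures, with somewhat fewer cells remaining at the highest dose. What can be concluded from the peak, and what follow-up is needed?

The middle dose reproducibly gives the highest marker expression, but you cannot yet call that a stiffness optimum. Its modulus is unknown and cannot safely be interpolated, because stiffening often plateaus. EDC/NHS also consumes cell-binding carboxyl groups, and the cell loss at the top dose could reflect poorer attachment or residual reagent.

First measure all doses after equilibration in medium at 37 °C. Repeat the culture with thorough gel washing, checking attachment and viability at 24 hours, and report both the fraction and number of βIII-tubulin or MAP2 positive cells. Test medium conditioned by cell-free gels to detect toxic leachates.

If the peak survives at matched cell density, reproduce those moduli on polyacrylamide with constant ligand coating. A peak at a similar modulus would strongly support stiffness.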